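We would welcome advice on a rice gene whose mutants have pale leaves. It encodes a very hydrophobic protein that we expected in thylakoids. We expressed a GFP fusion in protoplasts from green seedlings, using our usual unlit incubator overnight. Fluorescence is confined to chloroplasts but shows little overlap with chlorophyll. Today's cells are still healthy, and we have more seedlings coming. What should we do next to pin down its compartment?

The unlit incubator is the detail that matters. Chloroplasts go on importing protein in darkness, but onward transport to thylakoids can stop, leaving even very hydrophobic proteins in the stroma. Your images may show an unfinished journey.

Give today's cells five hours of growth light and look again. Support for this shortcut is limited, so follow it with a fresh transfection.

Put the next seedlings on a reversed 12-hour day so that incubation coincides with their light period. Co-transfect an inner envelope marker, since poor chlorophyll overlap could also mean envelope. Divide the washed cells in W5 between a lit plate and a dark plate for 12 hours at 22 °C, running a soluble stromal control alongside each. Correlate GFP with chlorophyll and the envelope marker in around 16 cells per plate.

A chlorophyll correlation approaching 0.7 only in light, with the control still stromal, supports a thylakoid destination. Insertion would need biochemical confirmation. This advice comes from one overexpressed Arabidopsis protein, so the paired plates are your test in rice.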